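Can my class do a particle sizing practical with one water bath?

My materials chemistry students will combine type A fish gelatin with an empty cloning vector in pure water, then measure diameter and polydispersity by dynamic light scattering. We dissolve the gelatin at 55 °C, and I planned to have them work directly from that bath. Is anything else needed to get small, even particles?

The sizes they read arise from how gelatin and DNA pack on meeting, and hot mixing tends to give uneven particles over twice as wide. After dissolving, turn the bath down and equilibrate both solutions at 37 °C. Add DNA to an equal volume of gelatin and vortex at maximum for one minute. This guidance comes from porcine gelatin, and fish gelatin often melts lower, so compare 23, 37 and 55 °C and screen mass ratios beforehand. Reheat only to stabilize assembled particles without crosslinker, using four cycles of 55 °C (30 minutes) and 0 °C (5 minutes).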